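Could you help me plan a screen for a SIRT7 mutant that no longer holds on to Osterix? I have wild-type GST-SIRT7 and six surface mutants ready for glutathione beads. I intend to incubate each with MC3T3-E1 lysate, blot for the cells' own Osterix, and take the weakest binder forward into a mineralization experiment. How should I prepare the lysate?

Most people would harvest ordinary cultures, but even wild-type SIRT7 captures little Osterix from untreated MC3T3-E1 cells, leaving your mutants almost no signal to lose. It does capture Osterix once the living cells have received the sirtuin inhibitor nicotinamide. A rehearsal with Osterix overexpressed in HEK293T cells would give no warning, because that binds strongly untreated.

Give your cultures nicotinamide before harvest, taking 10 mM for 24 hours as an adjustable starting point. Confirm wild-type capture above GST alone, then rank all six mutants using that same pretreated lysate.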